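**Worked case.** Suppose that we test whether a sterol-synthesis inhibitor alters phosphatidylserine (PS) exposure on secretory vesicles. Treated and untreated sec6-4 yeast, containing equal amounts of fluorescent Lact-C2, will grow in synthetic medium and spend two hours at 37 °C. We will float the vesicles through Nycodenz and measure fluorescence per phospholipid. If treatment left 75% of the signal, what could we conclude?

The natural worry is that the drug lowers probe expression, but both cultures contain equal amounts.

Less obviously, a bulk reading is being attributed to a single source. Whenever something else contributes, the named source is overrated, especially as it dwindles. Dye-labelled preparations of virus-like particles can glow brightly even though contaminating cell vesicles hold nearly all the dye.

Here, any fluorescence unrelated to PS would be scored as PS that survived treatment, making a powerful drug seem weak. Such fluorescence does occur, for unknown reasons. It depends on the medium, and in synthetic medium is provisionally put at two-thirds of the control signal.

We therefore cannot conclude that three-quarters of the exposure remains. Grow a probe-expressing sec6-4 cho1Δ strain, which makes no PS, in the same medium, giving all cultures 1 mM ethanolamine. Check that the drug leaves its signal unchanged, then calculate (treated − PS-free)/(untreated − PS-free). With a background of 67% and a linear response, (75 − 67)/(100 − 67) leaves only about a quarter of normal exposure.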